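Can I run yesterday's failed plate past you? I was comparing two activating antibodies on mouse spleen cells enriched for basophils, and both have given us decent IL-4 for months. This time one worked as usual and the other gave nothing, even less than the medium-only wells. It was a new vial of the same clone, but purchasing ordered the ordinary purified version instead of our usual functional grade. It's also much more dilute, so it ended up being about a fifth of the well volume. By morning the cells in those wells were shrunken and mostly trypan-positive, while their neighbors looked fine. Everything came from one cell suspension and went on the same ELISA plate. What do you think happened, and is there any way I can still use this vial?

Sodium azide is the likeliest culprit. Ordinary purified antibodies commonly contain about 0.09%, so a fifth of the well volume gives nearly 3 mM overnight. That could explain both the dead cells and IL-4 below background, while the healthy neighbors clear your cell preparation. Check the datasheet for the preservative.

You can probably rescue the vial by exchanging it into sterile PBS. Since it is dilute, use a 30 or 50 kDa centrifugal filter, with three or four rounds of roughly tenfold concentration and redilution. A spin desalting column is better for small amounts, though it won't concentrate the antibody. Sterilize through a low-binding 0.22 µm filter and remeasure the concentration, dividing A280 by 1.4 for mg/mL, provided there is no carrier protein.

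On the next plate, compare cleaned antibody, untreated antibody, and your working antibody with and without matching azide. If azide reproduces the death and cleanup restores IL-4, you have your answer. Keep additions below about 5% of the well volume.

Buffer exchange won't remove endotoxin, so reorder the functional grade for experiments that matter, and mark the order "no substitutions."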